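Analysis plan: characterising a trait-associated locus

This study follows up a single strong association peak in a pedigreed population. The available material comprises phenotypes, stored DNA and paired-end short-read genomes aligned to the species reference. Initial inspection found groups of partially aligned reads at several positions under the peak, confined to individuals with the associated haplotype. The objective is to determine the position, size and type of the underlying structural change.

Positions will not be joined into a rearrangement on alignment evidence alone. Carrier sequence missing from the reference can be misassigned to a repeat copy, giving sharp, perfectly associated clipping at a normal site.

**Screening.** We will record every cluster with its mates and supplementary alignments, and search aligned and clipped segments genome-wide for repeats and novel sequence.

**Localisation.** Each candidate will undergo its own long-range PCR and long-read sequencing, with primers in well-aligned flanks and generous extension times. Contrasting homozygotes will be preferred to avoid losing the longer allele. These sequences will determine where breakpoints are assigned.

**Acceptance test.** The allele consensus, corrected with short reads, will be built into the reference so that carrier reads traverse its junctions unclipped. After cohort realignment, a complete explanation must eliminate every original cluster, including distant ones. Otherwise, we will recheck the assembly and seek additional variants.

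**Follow-up.** Depth and junction reads will supply genotypes, including any intermediate-length alleles, for conditional association analysis. Related species will indicate whether sequence was gained or lost. Causal claims will await functional experiments.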